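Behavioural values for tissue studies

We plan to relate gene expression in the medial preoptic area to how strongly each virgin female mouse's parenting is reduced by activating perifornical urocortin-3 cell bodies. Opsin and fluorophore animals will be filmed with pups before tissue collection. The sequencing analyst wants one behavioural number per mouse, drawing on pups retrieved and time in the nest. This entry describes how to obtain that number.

1. Keep females away from pups until the first stimulated session. A baseline-minus-laser score is tempting, but one unstimulated encounter protects retrieval latency from later activation, probably through learning. Parenting duration may not be protected, but the retrieval deficit is too important to risk.

2. Habituate to the room and tether only. Familiarisation with pups or screening for retrievers may act as a baseline.

3. Run about fifteen females per group through ON, OFF, ON, at fixed intervals of at least 24 hours. This order is workable, though not shown to be optimal. Match the controls' light delivery exactly.

4. Place two pups, one to four days old, opposite the home-cage nest. In ON sessions, snout contact triggers 2 seconds of 20 ms blue pulses at 20 Hz, with 5 mW at the fibre tip. Remove pups five minutes after first contact, or immediately after a bite.

5. Record retrieval count, latency and nest time with pups, censoring latency for non-retrievers. Test group by session, because the deficit is expected mainly in session three and may not produce an overall group effect.

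6. Check that OFF-to-ON changes vary more in opsin females than in controls, and that locomotion, opsin expression and fibre placement do not explain them. Otherwise the analyst could be correlating genes with noise or surgical variation.

7. If those checks pass, try d = OFF − second ON, separately for fraction retrieved and fraction of time in the nest with pups. For each, calculate z = (d − mean control d) / s, where s is the pooled within-group standard deviation of d. Average the two z values.

8. Label the average a provisional suppression score. OFF comes after stimulation, so the score cannot distinguish acute from cumulative effects. Send individual scores to the analyst only when step 6 is satisfied.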